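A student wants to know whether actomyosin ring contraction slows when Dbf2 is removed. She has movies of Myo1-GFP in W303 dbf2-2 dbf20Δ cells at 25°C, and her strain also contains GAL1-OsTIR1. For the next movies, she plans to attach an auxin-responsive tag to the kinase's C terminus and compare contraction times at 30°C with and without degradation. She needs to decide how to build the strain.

Consider a simple threshold model. Cells proliferate when kinase activity exceeds T, the level needed to release enough Cdc14. Without Dbf20, activity is A × f × r, where A comes from untagged Dbf2-2, f is the fraction preserved after tagging, and r is the fraction left after induction.

Direct tagging assumes f is near 1. However, either one or three miniAID repeats kills these cells uninduced, so A × f < T for both. Shortening the tag cannot close the gap.

She must therefore lower the threshold to T′, such that:

A × f × r < T′ < A × f.

Dominant CDC14-TAB6-1 achieves this by loosening Cdc14's nucleolar anchoring. It must be present when the tag arrives, so she introduces it first, integrates 3×miniAID-kanMX at 25°C, and sequences both loci.

At 30°C, growth without auxin tests the right inequality, and failure on galactose plus auxin tests the left. Neither shows that r is zero, so she needs a western time course. Because Cdc14 also changes phosphorylation, every control movie requires the bypass.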